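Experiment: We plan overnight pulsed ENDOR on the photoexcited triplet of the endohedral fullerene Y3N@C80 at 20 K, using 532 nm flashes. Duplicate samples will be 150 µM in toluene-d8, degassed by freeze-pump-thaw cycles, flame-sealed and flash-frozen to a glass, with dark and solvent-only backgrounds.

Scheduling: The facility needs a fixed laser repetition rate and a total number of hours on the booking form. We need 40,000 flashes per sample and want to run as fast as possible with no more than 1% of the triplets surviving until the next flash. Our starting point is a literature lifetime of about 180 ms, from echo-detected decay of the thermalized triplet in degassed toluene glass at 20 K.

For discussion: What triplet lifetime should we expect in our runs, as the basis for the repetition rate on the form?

The 180 ms value matches our molecule, temperature and degassing, but it comes from ordinary toluene, and we are using toluene-d8. We tend to think of deuteration as affecting only spin coherence. It can also slow electronic relaxation, because carbon-hydrogen stretches accept energy more readily than carbon-deuterium stretches. Our fullerene has no hydrogens, so the solvent supplies the only such vibrations, and with a total decay rate of just 5.6 per second even a weak channel could count.

Against that, the solvent touches the cage only through weak contacts, while the cage has many vibrations of its own and the yttrium cluster supplies spin-orbit coupling. We should therefore expect internal decay to dominate, with any isotope effect lengthening the lifetime. That is an argument from mechanism, though, and our margin is thin. Reaching 1% takes 4.6 lifetimes, or 0.83 seconds at 180 ms, so 1.2 Hz leaves essentially no room. If the solvent accounted for half the decay, about 10% of our triplets could survive to the next flash, and neither background would reveal it.

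The other differences look less troubling. Oxygen is removed and diffusion is frozen. At 150 µM the molecules are roughly 20 nm apart, too far for appreciable annihilation unless they aggregate. Laser or radiofrequency heating would tend to shorten the lifetime, which is harmless for this limit. Individual triplet sublevels can decay at different rates, but the reference describes the thermalized population at our temperature, which should also govern our late tail.

We should plan on about 200 ms, with moderate confidence, and a rate of 1 Hz. That meets our limit for lifetimes up to 217 ms and takes 11.1 hours per sample, or a little over 22 hours for the pair before cooling, tuning and backgrounds. Because the rate cannot be changed afterwards, we should record one echo-detected decay on an actual deuterated sample at 20 K before submitting the form, with flashes about five seconds apart. If it exceeds 217 ms, we lengthen the period to 4.6 times the measured value and scale the hours accordingly.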